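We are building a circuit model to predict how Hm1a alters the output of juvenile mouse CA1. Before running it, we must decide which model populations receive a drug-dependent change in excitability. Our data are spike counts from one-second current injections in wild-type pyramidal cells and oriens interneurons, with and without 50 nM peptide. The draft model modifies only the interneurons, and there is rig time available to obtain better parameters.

The parameters should follow from how input becomes a spike. Suppose a synaptic potential peaks at mean voltage V, with roughly Gaussian scatter s, and fires the cell above threshold T. Then spike probability is p = Φ((V − T)/s), where Φ is the cumulative normal distribution.

A drug that boosts the potential or lowers threshold adds a small amount d to V − T. Probability changes by approximately d times the slope of this curve. That slope is greatest at p = 0.5, giving a change near 0.4d/s. Altering the stimulus also moves V, so intensity must stay constant.

Step counts instead depend heavily on the currents that space successive spikes, and somatic injection probably bypasses dendritic amplification. Unchanged counts therefore cannot justify setting d to zero.

Accordingly, record near −60 mV without blockers, set Schaffer collateral shocks to succeed on about five of ten trials at 1 Hz, and repeat them unchanged in Hm1a. Fit the model to each population's mean probability change, allowing for vehicle drift. Expect pyramidal probability to rise alongside interneuron probability despite intact inhibition, so let both populations change. Predictions for high-frequency input remain untested and need their own recordings.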